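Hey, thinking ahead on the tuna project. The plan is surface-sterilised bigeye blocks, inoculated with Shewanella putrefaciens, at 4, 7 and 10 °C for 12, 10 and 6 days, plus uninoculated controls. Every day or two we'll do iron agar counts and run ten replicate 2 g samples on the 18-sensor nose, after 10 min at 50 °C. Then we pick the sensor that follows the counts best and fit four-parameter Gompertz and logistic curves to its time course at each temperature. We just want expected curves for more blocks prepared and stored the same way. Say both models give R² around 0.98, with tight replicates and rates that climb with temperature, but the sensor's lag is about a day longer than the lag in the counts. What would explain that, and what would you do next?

I'm picturing a Shewanella cell landing on cold tuna. It adjusts, then starts dividing, and the plate count registers this straight away. Its trimethylamine and sulfur compounds, however, are initially too scarce to stand out from the smell of the fish. Some stay dissolved or bind to the flesh. The population needs several more doublings before the headspace changes appreciably, which could easily take a day in the cold.

Then the cell gets ten minutes at 50 °C. It may metabolise faster briefly as the sample warms, before heat injures or kills it. Could that create the lag? There is no time for meaningful growth, and the nose mostly receives compounds accumulated over days. Every sample gets the same heating, so I'd expect it mainly to scale the signal. The counts come from unheated material, and the uninoculated controls show what the fish alone contributes.

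I also wonder whether choosing among 18 sensors and fitting four parameters could capture noise. That would matter if scatter were comparable to the rise. Here the replicates are tight, the curves are constrained sigmoids, and the rates increase sensibly with temperature. The R² may be slightly optimistic, especially for the short 10 °C series, but noise is unlikely to have produced these shapes.

I'd read the extra lag as the time needed for detectable volatiles to accumulate, with its size only approximate given sampling every day or two. I'd go ahead and use the curves for similarly prepared blocks at those temperatures, keeping separate lags for sensor response and growth. Either model should serve, so I'd choose by residuals. Next, I'd run a fresh batch with the sensor and parameters fixed to put a prediction error on the curves, sampling more closely around the onset. A flat early sensor reading would still be compatible with growing bacteria.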